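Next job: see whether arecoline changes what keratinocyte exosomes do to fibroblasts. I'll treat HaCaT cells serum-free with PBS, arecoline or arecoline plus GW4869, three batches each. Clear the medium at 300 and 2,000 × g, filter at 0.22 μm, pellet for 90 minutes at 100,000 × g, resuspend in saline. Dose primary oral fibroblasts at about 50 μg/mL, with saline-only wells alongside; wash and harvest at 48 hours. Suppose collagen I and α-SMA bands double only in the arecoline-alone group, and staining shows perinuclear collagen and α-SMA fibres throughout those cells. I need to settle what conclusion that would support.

A false conclusion could arise if the extra protein arrived with the treatment, since saline wells would not reveal it. To double both bands, however, the pellets would have to deliver as much collagen I and α-SMA as the fibroblasts already contain, and it would have to survive washing. Keratinocytes make little of either. Endocytosed material might look perinuclear, but it would hardly build α-SMA fibres throughout the cells. Together, those patterns point to the fibroblasts' own synthesis and cytoskeletal reorganisation.

The unwashed pellet could also carry arecoline, which can stimulate fibroblasts directly. However, only a small residue of medium remains, and this water-soluble drug should not concentrate appreciably in the pellet. The GW4869 preparation received the same arecoline and would carry about as much, or more if extra medium was needed to reach the protein dose. Its inactivity argues against this explanation.

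The step the controls see least well is how GW4869 removes the effect. Dosing by equal protein partly compensates for reduced exosome release, so an inactive preparation implies fewer active vesicles per microgram, altered cargo, or lipophilic inhibitor carried over to the fibroblasts. Filtration removes drug precipitate, and any residue would have to block the response completely while leaving baseline expression intact. That is less likely than depletion of active vesicles, and it would not undo the comparison between the arecoline and PBS preparations. Adding matched GW4869 pellet material to the active preparation would test it.

The result would support the conclusion that arecoline makes the exosome-enriched fraction from HaCaT cells activate oral fibroblasts towards a collagen-producing myofibroblast phenotype, which the same protein dose from untreated cells does not do. Loss of the effect with GW4869 is consistent with dependence on exosome release. It would not identify the responsible cargo or demonstrate increased collagen deposition outside the cells.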